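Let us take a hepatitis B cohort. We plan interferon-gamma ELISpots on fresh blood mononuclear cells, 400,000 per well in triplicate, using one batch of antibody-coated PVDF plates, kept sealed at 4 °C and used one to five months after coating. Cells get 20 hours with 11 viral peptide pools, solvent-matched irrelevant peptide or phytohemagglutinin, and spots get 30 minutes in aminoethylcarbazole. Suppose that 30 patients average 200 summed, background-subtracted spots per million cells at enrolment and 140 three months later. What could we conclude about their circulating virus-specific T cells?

Let's first convert back to what we count. With 400,000 cells per well, 200 per million means 80 spots across 11 pools, or about seven per well, falling to about five. We are far below the several hundred at which spots merge, even if one pool dominates.

Next we should consider plate age, because the follow-up plates are three months older. Could lost capture antibody remove 30% of the spots? Roughly a microgram per well puts around a billion antibodies beneath a spot 100 micrometres wide, against perhaps one to ten million interferon molecules secreted by a cell in 20 hours. We therefore have roughly a hundredfold excess or more. Modest deterioration might dim marginal spots, but losing almost a third would probably require substantial damage, which is unlikely in sealed, refrigerated plates. Phytohemagglutinin wells would reveal gross failure, though not subtle drift.

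We also subtract background 11 times, so an error of one spot per control well shifts a patient's sum by about 28 per million. That matters for individuals, but random errors of that size shrink to around five per million across 30 patients, against a difference of 60. Matched controls at each visit account for general background shifts.

Provided the paired changes support it, we can conclude that the frequency of circulating cells secreting interferon-gamma in response to these peptides fell by about 30%. That is a decline in detectable functional virus-specific T cells, which could reflect loss, movement into the liver or reduced responsiveness.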